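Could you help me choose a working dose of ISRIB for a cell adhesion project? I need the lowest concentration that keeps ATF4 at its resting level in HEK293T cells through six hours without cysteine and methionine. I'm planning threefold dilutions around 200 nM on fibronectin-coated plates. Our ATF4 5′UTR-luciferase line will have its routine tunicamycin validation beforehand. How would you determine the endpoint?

You are looking for the point where a response disappears, and your readiest gauge will have been tested on a different stimulus. If the new stimulus moves a gauge only slightly, it can read zero while some response continues, so a titration stops too soon. With luciferase as the gauge, you could pick a dose and then study adhesion in cells that still have raised ATF4.

That risk is real at 200 nM. This dose essentially blocks reporter and protein after tunicamycin, but under cysteine/methionine withdrawal it can silence the reporter while leaving part of the protein response. The reporter's weak induction may explain this, though that is unproven.

Define your endpoint by blotting endogenous ATF4 across the dilution series in starved cells. Read luciferase at the same six hours, but plot it separately. Include fed cells and tunicamycin-treated cells, each with and without ISRIB, plus starved cells with vehicle. Then see whether the band reaches the fed level or plateaus above it. If it plateaus while the tunicamycin response is blocked, your compound is active, but no tested dose meets your goal. Choose the lowest dose on that plateau and describe the inhibition as partial.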